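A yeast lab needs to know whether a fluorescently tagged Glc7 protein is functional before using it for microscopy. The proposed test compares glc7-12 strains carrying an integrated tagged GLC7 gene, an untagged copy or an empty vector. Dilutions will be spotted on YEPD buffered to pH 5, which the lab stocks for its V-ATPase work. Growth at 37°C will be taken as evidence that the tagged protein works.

The right test follows from what produces a spot. Let B be growth supported by glc7-12 alone, and let T be growth with the tagged gene, on the same medium at the same temperature. Evidence for complementation is T − B. Reading T alone assumes that B is near zero.

That assumption holds at 37°C on unbuffered YEPD. However, pH 5 buffered YEPD suppresses glc7-12, making B substantial. Even a useless construct could then pass. In a vma deletion background, B would be very low again, because that double mutant barely grows on these plates at 37°C. These strains have an intact V-ATPase, so expect the empty-vector control to grow.

It follows that B must be measured. Spot all three strains and wild type on buffered and unbuffered YEPD at 25°C and 37°C. Score complementation where the empty-vector strain fails and the untagged gene rescues it, which should be unbuffered YEPD at 37°C. Suppression has only been described qualitatively, so no standard value of B can replace this control. Rescue also does not establish that every Glc7 function is intact.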